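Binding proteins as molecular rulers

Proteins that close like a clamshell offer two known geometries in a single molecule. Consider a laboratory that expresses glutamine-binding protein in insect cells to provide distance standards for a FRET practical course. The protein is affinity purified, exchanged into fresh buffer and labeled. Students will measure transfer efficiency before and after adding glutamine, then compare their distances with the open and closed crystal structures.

Leaving ligand out of a buffer does not establish that a pocket is empty. Maltose-binding protein illustrates the danger. Despite its merely micromolar affinity for maltose, it can purify from mammalian cells already closed, apparently around a host molecule that withstands washing and ion exchange. Its supposed open distance is then wrong by the entire conformational change. Evidence for this is sparse, and other proteins and hosts must be tested individually.

Label one pair that approaches on closure and another that separates, then titrate the ligand. Saturable, opposite changes of roughly the predicted size justify the open assignment, and no mutation is needed. Two unchanging, closed-like readings suggest prebound ligand.

In that event, weaken the pocket, remeasure Kd, and choose the ligand concentration from occupancy = [L]/(Kd + [L]). For maltose-binding protein, the solution is W340A with about 10 mM maltose, which gives 97% occupancy at a Kd of 280 µM. Glutamine-binding protein would need its own mutation and titration. Bacterial expression or refolding may also help, subject to the same test.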